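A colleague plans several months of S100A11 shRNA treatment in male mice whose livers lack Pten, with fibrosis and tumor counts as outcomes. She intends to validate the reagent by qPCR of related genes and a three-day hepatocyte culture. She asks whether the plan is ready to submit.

Both checks will miss the partial loss of S100A10 protein that develops in these livers within a month. It most likely occurs after transcription, whether as a delayed consequence of S100A11 depletion or through unintended hairpin activity. Since silencing S100A10 curbs diet-induced fibrosis and increases tumor number, the loss could flatter her fibrosis result or obscure fewer tumors. Labs report opposite effects on steatosis, so a persistent drop calls for her own S100A10-only knockdown group. She should add liver western blots for both proteins, at one month and the endpoint, before submitting.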